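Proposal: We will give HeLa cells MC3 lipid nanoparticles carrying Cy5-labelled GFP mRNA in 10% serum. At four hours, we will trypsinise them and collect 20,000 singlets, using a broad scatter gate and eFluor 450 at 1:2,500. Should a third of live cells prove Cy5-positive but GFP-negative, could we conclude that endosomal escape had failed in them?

Review: This inference rests on cells failing to do something after a treatment that can also hurt them. Any injured cells that slip past the viability test will look like healthy cells with a specific block. Here, you could end up blaming endosomes for toxicity.

Within hours, these particles can produce damaged cells with low forward scatter, nearly normal uptake and almost no expression. Your dye flags only about half, possibly because probes cross damaged membranes differently, whereas propidium iodide (PI) and Annexin V flag essentially all.

Please back-gate the Cy5-positive, GFP-negative cells onto scatter. Stain an unfixed aliquot with 5 µg/mL PI and titrated Annexin V in calcium-containing buffer for 15–30 minutes, then dilute and acquire without washing. Report low-scatter, stained cells as damaged, and consider poor escape only for unstained cells in the main population.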